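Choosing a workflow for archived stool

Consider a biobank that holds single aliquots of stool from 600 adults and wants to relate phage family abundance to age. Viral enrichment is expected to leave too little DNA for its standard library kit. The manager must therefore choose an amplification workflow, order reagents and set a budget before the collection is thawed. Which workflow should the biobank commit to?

Measure what each candidate does to a few expendable extracts before committing the collection. Quantify a resident Microviridae phage and a dsDNA phage by short-amplicon qPCR, then repeat after multiple displacement amplification (MDA) and after sequence-independent single-primer amplification (SISPA). Average several targets per genome to allow for SISPA's uneven coverage, and express each result as Microviridae copies per dsDNA phage copy.

It may seem enough to choose SISPA, given MDA's known preference for small ssDNA circles. Yet Microviridae can make up some nine-tenths of enriched stool reads under both. Laboratories differ on this, and the donor base is tiny, which is why the pilot is needed. Comparing only the two products would miss any distortion they share.

Both remain useful for recovering genomes. SISPA tends to yield a somewhat larger viral read fraction, whereas MDA tends to yield longer contigs and more complete genomes.

If neither increases the ratio, choose on those merits and review the enrichment. If only MDA increases it, buy SISPA reagents. Whenever the ratio rises, budget for unamplified measurements, such as targeted qPCR, to answer the age question.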